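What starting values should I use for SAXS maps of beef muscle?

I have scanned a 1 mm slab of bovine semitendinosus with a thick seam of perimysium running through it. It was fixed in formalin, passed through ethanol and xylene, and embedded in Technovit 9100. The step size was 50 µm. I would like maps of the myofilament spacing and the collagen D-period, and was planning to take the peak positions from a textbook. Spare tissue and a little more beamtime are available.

Move your muscle windows to about 1.4 times the textbook q, and do not fit collagen until you have seen its peaks in summed data. Technovit 9100 can remove the collagen reflections completely while leaving both muscle reflections, broadened and with spacings about 30% smaller. Textbook windows would miss the muscle peaks and could return collagen periods fitted to noise.

Collagen's strength is no guide here. Neither is ethanol treatment alone, which tends to remove the muscle peaks and leave altered collagen peaks. The collagen loss appears to come at the embedding step, for unknown reasons.

1. Scan unprocessed tissue from the same source, since even that can lack muscle peaks. Scan a piece taken out just before embedding too, so you can tell where any signal was lost.
2. Divide the reference (1,0) and (1,1) positions by 0.7. Native peaks around 0.17 and 0.30 nm⁻¹ suggest starts of roughly 0.25 and 0.43 nm⁻¹.
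3. Refine these on summed equatorial sectors. Then fit each pixel with two Gaussians plus background, keeping position and width bounds loose, and calculate d = 2π/q.
4. Sum the meridional profiles over your visible seam and look for peaks at q = 2πn/D, with D near 64–67 nm. If there are none, report the period as unmeasurable. Do not conclude that the collagen is absent or diseased, or build a tissue mask from it.
5. If peaks remain, fit orders five and six, as the third can overlap muscle peaks. An elevated sixth relative to the fifth points to dehydration.
6. Verify that the muscle positions differ by a factor near √3 and that the scattering is perpendicular to the fibres. State that processing has altered the spacings.

For the D-period, spend your remaining beamtime on tissue treated with formalin alone. The resin figures are thinly supported, so treat them as first guesses and confirm them on your own slab.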